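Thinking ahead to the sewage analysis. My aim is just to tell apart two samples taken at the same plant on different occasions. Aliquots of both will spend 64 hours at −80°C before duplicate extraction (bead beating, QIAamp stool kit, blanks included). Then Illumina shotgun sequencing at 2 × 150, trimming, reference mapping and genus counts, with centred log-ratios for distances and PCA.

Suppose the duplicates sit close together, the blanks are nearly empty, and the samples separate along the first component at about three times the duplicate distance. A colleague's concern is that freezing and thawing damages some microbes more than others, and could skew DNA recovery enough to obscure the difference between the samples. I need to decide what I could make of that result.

Let's follow a bacterium into the freezer. As the aliquot cools, its metabolism slows, ice forms around it, and concentrated salts draw out water. Its membrane may rupture, more readily if it is a fragile Gram-negative cell than a spore. At −80°C, growth and nuclease activity effectively stop, so the 64 hours add little. The vulnerable period is the thaw, when a damaged cell can leak DNA into liquid containing active nucleases. Soon afterwards, though, we deliberately break it open in lysis buffer. We need its DNA to survive, whether or not the cell does.

Your colleague's mechanism is therefore real: some genera could lose DNA, particularly if we thaw slowly or discard a supernatant afterwards. But both samples come from the same plant and get the same treatment. If a genus is recovered at half efficiency in both, its centred log-ratio shifts equally in both, and the distance between them is unchanged. To hide the difference, freezing would have to push the distinguishing genera below detection, or act differently on each sample in a way that brings them together. In the result we are supposing, the difference has remained visible.

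Could freezing have created it instead? We would need the same genera to respond very differently in two similar sewage matrices, consistently across duplicates, and enough to give three times the duplicate distance. After one matched freeze and thaw, that is much less likely than ordinary variation in sewage between occasions. The nearly empty blanks also argue against reagent contamination as the source.

We can conclude that the two samples are distinguishable in genus composition, beyond extraction and sequencing variation, and that freezing did not obscure this. We should quote the threefold ratio from the full log-ratio distances, since the first component emphasises separation. The proportions may differ somewhat from those in fresh sewage, but telling the samples apart does not require them to match.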